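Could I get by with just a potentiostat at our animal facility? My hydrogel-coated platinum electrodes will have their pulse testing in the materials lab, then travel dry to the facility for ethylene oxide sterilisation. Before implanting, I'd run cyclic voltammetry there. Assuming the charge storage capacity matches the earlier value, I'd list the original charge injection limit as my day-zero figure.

**Accepted answer**

Bring the stimulator and oscilloscope too. Storage capacity can match while the injection limit has dropped. That is what happens initially to dried, gas-sterilised PEDOT/PVA-taurine on platinum rings in saline with 100 microsecond pulses, and it is worth checking for in any other conductive hydrogel. Your day-zero figure could be too generous, and you would later blame the shortfall on surgery.

Do the first test after a 24-hour buffered saline soak. Allow at least 24 hours of drying, then sterilise, aerate and soak for a second 24 hours. Now repeat the pulse test, keeping the same charge-balanced biphasic waveform and phase width. Step up the current until the voltage closing the cathodic phase, with access voltage removed, hits −0.6 V versus Ag/AgCl. Current times phase width over geometric area gives the limit. Compare each array's average with its original to size the loss.

Use the facility measurement as day zero, and keep the equipment there to recheck polarisation in tissue.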